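Three hours is about as long as cattle blood should wait before its neutrophils are isolated. I read that these defensive cells begin dismantling themselves even in the refrigerator, so a delayed assay makes a healthy animal's immunity look poor.

Platelets have their own version. Left turning on a mixer in citrate, they gather into clumps that the counter misses, and a normal count slips towards a low one. Death and clumping are different processes, but both leave a measurement that records the sample's history after collection.

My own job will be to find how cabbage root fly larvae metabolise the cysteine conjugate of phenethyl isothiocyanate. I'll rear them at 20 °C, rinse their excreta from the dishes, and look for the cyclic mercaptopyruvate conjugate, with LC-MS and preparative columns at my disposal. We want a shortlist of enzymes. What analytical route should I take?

My rinses will have a history too, and each separation allows more time for one form to replace another. The counterpart of the living cell or single platelet may be a 4-amino analogue. With sulforaphane in beetles, it spontaneously becomes the mercaptopyruvate conjugate during purification. That's only a suspicion for my flies, but it could send me after aminotransferases for nothing. Nor can I borrow a safe waiting time, since the conversion rate is unknown.

I won't treat isolated product as proof of transamination. I'll analyse fresh crude rinses first, searching 0.984 Da below the product, and reinject any such fraction over time to see whether it converts. Then I'll feed conjugate containing [¹³C₃,¹⁵N]cysteine. A four-dalton shift in the lighter compound would show that cysteine's nitrogen is retained, and I'd shortlist enzymes that oxidise amino groups.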